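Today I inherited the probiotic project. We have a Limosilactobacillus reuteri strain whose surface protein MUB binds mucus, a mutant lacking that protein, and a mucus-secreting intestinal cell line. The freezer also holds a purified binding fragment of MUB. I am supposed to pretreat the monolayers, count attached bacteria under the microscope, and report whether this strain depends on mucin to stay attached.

MUB also makes these bacteria aggregate, so its fragment might cover mucin yet catch bacteria through their own MUB. Counts could stay level while clumps appear, even without added zinc. I need a different adhesin that binds the same mucin sites as my main blocker. I'll run it beside buffer, the MUB fragment and a nonbinding relative, matching protein molarities, and score both totals and the fraction clumped. Bridging is only a hypothesis borrowed from staphylococci, so I'll also test whether immobilised fragment captures the parent but not the mutant.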